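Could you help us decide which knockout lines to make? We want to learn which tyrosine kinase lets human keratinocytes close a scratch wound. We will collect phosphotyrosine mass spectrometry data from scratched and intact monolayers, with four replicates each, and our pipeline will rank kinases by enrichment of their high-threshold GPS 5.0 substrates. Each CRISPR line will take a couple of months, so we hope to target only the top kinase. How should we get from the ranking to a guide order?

Your ranking will arise in two stages. The spectrometer measures which sites change, and GPS then attaches to each site every kinase whose score passes a cutoff. One responding site can thus count towards many kinases. For human tyrosine kinases in GPS 5.0, the sets overlap more at the high threshold, a 4% false-positive rate, than at 15%. Even distant relatives such as PTK2, JAK1 and CSF1R become linked. Taking only the top name could cost you months on a kinase that merely shares predictions with the one you want.

I would settle the order this way.

1. Define the responding sites once, and use all quantified phosphotyrosines as the background.

2. Build substrate sets at both 4% and 15%, and run the same enrichment test on each. This is the essential change to your pipeline.

3. For every kinase enriched in either run, list the responding sites that produce its signal.

4. Compare those kinases in pairs at each cutoff. Divide the number of predicted sites they share by the number in either set, and flag values of about 0.5 or higher. Look also at whether their responding sites are the shared ones.

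5. Group kinases whose signals rest on the same sites, regardless of family. Do not drop a member just because another pulls ahead at 15%. That cutoff separates the sets better, but it adds false positives and is not known to be better at finding the true kinase.

6. Let those groups determine the order. If one kinase stands out in both runs on sites largely its own, make that line first. If the signal belongs to a group, order guides against every member and let the scratch assay decide among them, making the lines in batches if necessary.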